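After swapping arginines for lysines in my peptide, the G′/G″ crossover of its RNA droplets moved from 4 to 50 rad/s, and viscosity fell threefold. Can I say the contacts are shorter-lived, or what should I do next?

Not yet. The crossover time fell from 0.25 s to 0.02 s, but it may track different motions in the two samples. Condensates often have a fast mode, attributed to conformational motion, and a slow one, attributed to network reconfiguration. Once the fast mode's viscosity exceeds about a quarter of the slow mode's, the crossover lies nearer the fast mode. That could explain a twelvefold shift with only a threefold viscosity drop, which for a single mode would require a surprising fourfold higher modulus with lysine.

I'd follow up in this order:

- Fit each sample's existing G′ and G″ together to two Maxwell modes, or one if that suffices. Compare the slower times, bootstrapping over replicates, and measure lower frequencies if they are poorly constrained.
- Confirm that 50 rad/s is well within your method's range, using a viscous standard such as glycerol, which should show no crossover.
- Measure dense-phase peptide and RNA concentrations at matched salt and charge ratio. Similar values would largely exclude dilution.
- Compare peptide diffusion by FRAP or FCS. Faster motion at similar density would support quicker exchange.

If the slower time clearly falls, write "consistent with shorter-lived contacts." That is the likeliest explanation, since arginine binds RNA more strongly than lysine, but fewer contacts or a more dilute dense phase would also speed relaxation.

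If the claim is central to your paper, add a temperature series at four or five points, where a lower activation energy for lysine would suggest a smaller barrier to rearrangement. Actual contact lifetimes need a molecular approach, such as NMR relaxation paired with simulations, because they can be far shorter than the network's relaxation time.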